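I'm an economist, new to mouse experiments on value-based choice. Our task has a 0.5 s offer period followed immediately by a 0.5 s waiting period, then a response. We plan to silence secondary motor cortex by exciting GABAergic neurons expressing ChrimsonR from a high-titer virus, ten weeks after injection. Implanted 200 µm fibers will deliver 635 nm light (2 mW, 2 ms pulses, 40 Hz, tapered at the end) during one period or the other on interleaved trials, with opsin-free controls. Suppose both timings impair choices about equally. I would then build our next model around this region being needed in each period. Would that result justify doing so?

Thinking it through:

The inference needs the two light timings to produce two separate periods of silencing, so I should ask when cortex recovers as well as when the light stops.

Mice can see 635 nm light, and light can heat tissue, but opsin-free controls address both. At 2 mW and an 8% duty cycle, heating should be slight anyway. Rebound firing is reduced by the taper, and interleaving balances slow changes in motivation.

Carryover is harder to dismiss. ChrimsonR normally closes within tens of milliseconds, which looks comfortably short against 500 ms. However, ten weeks with a high-titer virus may produce very strong expression, in which case even a small residual fraction of open channels could keep interneurons depolarised. Sustained interneuron firing can also recruit slow GABA-B inhibition lasting hundreds of milliseconds. The pulse spacing of 25 ms gives little chance for recovery during the train, and there is no gap between task periods. Tapering does not guarantee prompt recovery, and opsin-free animals cannot reveal this problem.

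Light during the offer could therefore suppress cortex through much of the waiting period. A region needed only while waiting would then be disrupted by both timings. Light during the wait could similarly spill into the response. Equal impairments fit a requirement in each period, but they also fit a single later requirement reached by both manipulations. I cannot say that suppression will last that long here, but I consider it a substantial risk.

So that result alone would not justify the model, although it would support a contribution of this region to the task. First record cortical spiking at the same expression age and light settings, and check that firing recovers promptly after each window. If it lingers, reduce or shorten the stimulation until the silenced periods are separate, and base the model on that comparison.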